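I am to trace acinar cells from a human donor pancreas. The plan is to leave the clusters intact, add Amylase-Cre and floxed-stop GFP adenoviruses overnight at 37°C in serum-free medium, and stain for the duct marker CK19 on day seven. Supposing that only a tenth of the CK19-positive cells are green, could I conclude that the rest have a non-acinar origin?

My label takes hours to install, and depends on a property that the material is free to lose meanwhile. Anything left active goes on changing after preparation, so a slow procedure finds less of the original state than there was. Neutrophils in cattle blood start dying within hours of the draw, and an evening assay understates what the morning's cells could do.

What I stand to lose is amylase promoter activity. Warm acinar cells quickly turn duct-like, so some will receive both viruses yet never make enough Cre. I would be assigning those dark cells to another lineage when they were acinar all along.

Chilling doesn't rescue neutrophils, but it happens to preserve human acinar identity while still allowing adenoviral transduction. So on isolation day I'll add each virus at a multiplicity of 100 and leave the clusters overnight at 4°C. That should label nearly 30% of cells, more than a warm night does, though still too few to call any dark cell non-acinar. Next morning I'll wash, move them to 37°C in 5% serum, and allow about five days before scoring GFP.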